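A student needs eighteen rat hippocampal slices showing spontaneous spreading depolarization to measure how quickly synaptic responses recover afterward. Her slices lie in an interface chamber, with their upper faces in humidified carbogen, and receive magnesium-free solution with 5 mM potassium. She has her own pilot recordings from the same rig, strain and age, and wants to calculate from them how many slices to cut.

Each slice either produces a wave or does not. If the probability is p, then N slices yield Np successes on average, so N = 18/p.

This calculation misleads when p is borrowed across species or chambers. Submerged rat slices in this solution mostly give seizure-like events, with p near zero however young the animals are.

Her slices are in a true interface chamber, which supports spreading depolarization in rats, and her pilot matches her experiment. She should use its success fraction as p, round N up, and add spares for sampling error.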